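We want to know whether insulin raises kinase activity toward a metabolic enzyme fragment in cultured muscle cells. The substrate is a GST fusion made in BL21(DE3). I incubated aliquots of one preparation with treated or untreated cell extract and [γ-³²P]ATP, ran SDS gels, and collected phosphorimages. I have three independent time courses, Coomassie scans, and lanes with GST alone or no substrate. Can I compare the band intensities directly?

Yes, after the usual background and loading corrections. Phosphate acquired in the bacterial host can masquerade as kinase activity when the readout detects all phosphate on a protein, as a Phos-tag shift does. Your signal comes from radioactive ATP supplied during the reaction. Anything attached in E. coli is unlabeled and invisible to the imager, so this comparison needs no phosphatase pretreatment.

1. Confirm that the exposures are unsaturated and that GST alone is not appreciably labeled.
2. Measure the fusion protein band, and subtract the signal at the same position in the matching lane without substrate.
3. Divide by the Coomassie intensity of the substrate, and check that the reactions received equal amounts of extract protein.
4. Plot corrected signal against time, and fit the early, linear portion.
5. Divide the insulin slope by the untreated slope within each experiment, then report the three ratios and their spread.

Previously occupied sites could lower overall incorporation, but both conditions share the same preparation. Interpret the ratio as the change in the extract's net activity toward this fragment.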